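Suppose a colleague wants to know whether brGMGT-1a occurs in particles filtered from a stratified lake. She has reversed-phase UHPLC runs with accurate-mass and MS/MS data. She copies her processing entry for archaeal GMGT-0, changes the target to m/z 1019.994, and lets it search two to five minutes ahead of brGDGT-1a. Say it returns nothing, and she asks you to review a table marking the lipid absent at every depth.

The table cannot support absence, because her window was built for a different elution order. Isoprenoid GMGTs precede their unbridged equivalents by a few minutes, but brGMGT-1a follows brGDGT-1a. On one reversed-phase method for marine particles, it gives two maxima about 0.4 and 0.7 minutes later. Bench experience points to the same order in lake extracts, although her spacing may differ.

She should locate brGDGT-1a at m/z 1022.010 with a tolerance near 3 ppm, then inspect m/z 1019.994, starting with the following minute and continuing over the whole run. Each candidate's MS/MS spectrum needs comparing with published spectra, since the single-ring brGDGT-1b has exactly the same formula. She should discard matches to brGDGT-1b and keep matches to brGMGT-1a wherever they fall, integrating both halves of a double peak if both qualify.

If no spectrum matches clearly, she should inject an extract known to contain brGMGT-1a before reporting it absent. Return the table and ask her to reprocess the existing files, beginning just after brGDGT-1a.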